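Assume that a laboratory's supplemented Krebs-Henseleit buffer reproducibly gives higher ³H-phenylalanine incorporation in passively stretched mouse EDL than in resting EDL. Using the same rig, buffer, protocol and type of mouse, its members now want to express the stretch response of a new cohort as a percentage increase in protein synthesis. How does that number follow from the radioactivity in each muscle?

Protein-bound radioactivity per milligram, C, equals synthesis rate k multiplied by precursor specific activity S and labeling time t. Thus k = C/(St). With S and t matched, the percentage increase is 100 × (C_stretched/C_resting − 1).

Buffer is a concern when phosphorylation is its only validation, because stretched EDL in buffer can activate mTOR without measurably increasing k. That situation calls for high-glucose DMEM. Here, incorporation itself already rises reproducibly, so the medium is validated by the very quantity in the equation. Keep the buffer and apply the formula to each pair.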